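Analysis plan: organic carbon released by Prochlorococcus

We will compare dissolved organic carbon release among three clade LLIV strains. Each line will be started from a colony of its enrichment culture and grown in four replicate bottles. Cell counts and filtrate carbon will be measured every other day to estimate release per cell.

Release rates will be calculated only for verified pure lines. Colonies taken from pour plates frequently retain heterotrophs, whose carbon consumption could masquerade as a strain difference.

Founders will therefore come from filter plating, which yields clean clones within LLIV, although each of our strains must be tried.

Once passaging has brought heterotrophs below half of all cells, preferably below a tenth, we will prepare 0.3% low-melting-point agarose in Pro99 seawater with 1 mM fresh sulfite and 6 mM bicarbonate. Henriciella helpers will be added at 35°C to 100,000 cells/mL. Each set plate will receive a 0.2 µm polyethersulfone filter and twelve 10 µL spots at 125 cyanobacteria/mL, dried fully before sealing. Denser spots and a pour plate will serve as growth controls.

After four to six weeks, we will pick widely from the most dilute spots, whose colonies are probably clonal. Inclusion requires marine broth that stays clear for three days and no chlorophyll-free, SYBR Green-stained cells by flow cytometry, rechecked after scale-up. Lines that fail will be replated before any carbon is measured.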